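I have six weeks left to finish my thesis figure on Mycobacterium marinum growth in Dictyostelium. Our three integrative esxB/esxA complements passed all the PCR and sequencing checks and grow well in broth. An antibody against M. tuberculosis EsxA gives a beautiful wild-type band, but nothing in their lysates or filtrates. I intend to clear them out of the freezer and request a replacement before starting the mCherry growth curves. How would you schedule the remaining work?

A quick verdict from that blot could write off three working controls. Very little EsxA seems necessary for intracellular growth, and your antibody may miss that amount while readily detecting wild type. Keep all three and tentatively expect roughly wild-type growth.

Spend the time on at least three independent 72-hour assays beside wild type and the deletion mutant. Score final fold changes as (complement − mutant)/(wild type − mutant), report every clone, and accept those consistently approaching one. The supporting evidence is slim and some blot-negative clones may fail, so let these curves decide.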